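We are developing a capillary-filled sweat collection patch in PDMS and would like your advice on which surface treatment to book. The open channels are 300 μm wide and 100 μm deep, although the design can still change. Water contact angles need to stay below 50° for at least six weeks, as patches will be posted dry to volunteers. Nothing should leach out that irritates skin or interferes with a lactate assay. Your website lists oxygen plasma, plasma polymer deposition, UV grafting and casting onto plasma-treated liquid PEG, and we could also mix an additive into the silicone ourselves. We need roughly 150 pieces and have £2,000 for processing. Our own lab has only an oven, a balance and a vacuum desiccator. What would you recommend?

I would book UV grafting of a PEG-based or zwitterionic layer. Being covalently attached, it has the best chance of surviving six dry weeks with little leaching.

1. Deepen the channels first. Uncovered, yours fill only below about 53°, leaving almost no margin. Making them 200 μm wide and 200 μm deep raises that limit to about 70°.
2. Cast the parts yourselves at 10:1, degas, and cure overnight at 70 to 80 °C. Supply about 180 in sheets, plus flat test coupons.
3. Request a quote that includes 24 to 48 hours of washing, since residual monomer and initiator are the main irritation risks. Aim for £400 on a pilot and £1,600 on production.
4. Store pilot pieces in their postal packaging, and check angles and filling with artificial sweat at weeks 0, 2, 6 and 8. Keep adhesives and silicone release liners away from the channels.
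5. Compare lactate standards before and after passage through a patch, include a blank, and confirm what skin safety evidence your ethics committee needs.

If grafting costs too much, pilot a hydrophilic plasma polymer, checking that it coats the channel walls. Oxygen plasma alone fades within days, casting onto liquid PEG is poorly suited to moulded channels, and additives can leach. If neither coating lasts, a washed cellulose thread in each channel will wick sweat regardless.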